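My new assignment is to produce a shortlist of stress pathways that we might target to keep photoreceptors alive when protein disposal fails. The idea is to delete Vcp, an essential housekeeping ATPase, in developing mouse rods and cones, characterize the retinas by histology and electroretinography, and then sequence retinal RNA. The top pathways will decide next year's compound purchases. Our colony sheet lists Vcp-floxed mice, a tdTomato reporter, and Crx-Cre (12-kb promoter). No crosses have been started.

The words "12-kb promoter" are what stop me. That driver is also active in retinal pigment epithelium (RPE) and some brain regions, and both need VCP. My RNA could come from a folded retina lying against damaged RPE in a malnourished pup. Each of those conditions could raise stress transcripts, and we might spend a year pursuing them. Even sorting photoreceptors would not remove their response to sick neighbors.

So the shortlist depends on changing the mouse. First, I will import the 219-kb BAC-Crx-Cre, checking the construct with the provider. It has no detectable RPE recombination, and it can preserve growth and layering while still exposing a failure to build outer segments.

Second, I will breed it to our reporter to establish that photoreceptors turn red and the RPE does not. I need to record bipolar labeling too, because those cells express Crx and will contribute RNA.

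Third, I will set up Cre-positive flox/+ by flox/flox matings. Assuming no linkage, 25% of offspring will be mutants and 25% will be Cre-negative flox/flox controls.

Fourth, I will immunostain sections for VCP. A blot of the entire retina could look unchanged because the inner layers still make it.

Fifth, at postnatal day 9, I will check lamination and get electron micrographs of basal bodies, connecting cilia, and the first discs. I will bank retinas for RNA then, provided the photoreceptors are still there.

Sixth, I will run electroretinograms at about day 15 and histology at about day 17. Much later sampling could mainly reflect missing cells, and poor responses cannot tell me that deletion was specific.

I will hold the sequencing order if there are whorls, small pups, or abnormal incisors, and test for deletion outside the neural retina. Support for the driver difference is limited to one pair of genes, and its mechanism is unsettled, so these checks have to establish it for Vcp.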